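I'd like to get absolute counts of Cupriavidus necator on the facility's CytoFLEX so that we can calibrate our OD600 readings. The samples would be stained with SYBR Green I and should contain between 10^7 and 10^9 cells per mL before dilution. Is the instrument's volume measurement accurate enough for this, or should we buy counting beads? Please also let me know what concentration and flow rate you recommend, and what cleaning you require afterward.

The CytoFLEX's volume measurement is good enough for an OD calibration, provided the sample flow rate has been calibrated recently, so check that before your session. Counting beads are only worth buying if you need independent verification.

Aim for about 10^6 cells per mL, which means diluting 10 to 1,000 times in 0.2 µm filtered PBS. Stain with SYBR Green I at 1:10,000 for 15 minutes in the dark. Run at 30 µL/min, giving roughly 500 events per second, let the flow settle for 20 seconds, and record for 60. Trigger on the FITC channel and gate against side scatter, using stained buffer to set the threshold. Check that a twofold dilution halves the count, and dilute further if it doesn't. If staining is dim or uneven, try it at 37 °C.

For cleaning, plan on running Daily Clean with cleaning solution followed by water, about five minutes each, since SYBR lingers in the tubing. Then confirm that filtered water is back to background, and complete any additional steps in the facility's procedure for bacteria.

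The main catch with C. necator is PHB, which raises OD without adding cells. Build the curve from five or six densities in three independent cultures, using your experimental medium and growth phase, and make a separate one for nitrogen-limited cultures. Dilute to below about 0.5 for the OD readings, and use the same spectrophotometer throughout.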